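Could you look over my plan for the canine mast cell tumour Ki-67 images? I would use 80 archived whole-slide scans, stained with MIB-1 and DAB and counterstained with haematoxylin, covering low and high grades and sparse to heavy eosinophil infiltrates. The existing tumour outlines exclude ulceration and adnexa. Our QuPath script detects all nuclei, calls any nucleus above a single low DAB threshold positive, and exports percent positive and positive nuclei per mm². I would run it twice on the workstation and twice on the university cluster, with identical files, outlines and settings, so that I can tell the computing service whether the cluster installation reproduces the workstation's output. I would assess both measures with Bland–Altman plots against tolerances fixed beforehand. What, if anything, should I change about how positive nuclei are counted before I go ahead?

A low DAB threshold will count anything sufficiently brown inside a detected nucleus. In these tumours, that could include signal from incompletely blocked eosinophil peroxidase, background over mast cell granules, or dark haematoxylin leaking into the DAB channel. Detecting all nuclei also puts eosinophils and stromal cells in the denominator, and proliferating non-tumour cells in the numerator. So I would not assume that your percentage is the true Ki-67 index of the mast cells.

But your question is whether two installations give the same answer from the same pixels. A brown eosinophil is present in both copies of the file and should be counted, or missed, by both. It cannot create a disagreement unless the installations treat it differently, and that is exactly what you want to discover. Fading in the archived slides and any imperfections in the outlines are shared in the same way.

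Could the counting rule conceal a real difference? It might if the threshold were so low that nearly every nucleus was positive, because small changes in measured colour would then alter no calls. That seems unlikely across low and high grade tumours with a haematoxylin counterstain. More plausibly, faintly stained nuclei will sit near your threshold and help expose differences in image decoding or arithmetic. The heavy infiltrates are useful too, since crowded nuclei put segmentation under strain.

A percentage alone could stay steady while both counts changed, or while the pixel size was misread, but positive nuclei per mm² should reveal either. Running twice on each machine separates variation between runs from a difference between installations. Bland–Altman plots with tolerances fixed beforehand then show whether any discrepancy matters, including one that grows with the count. I would expect identical or very nearly identical results.

I would change nothing about the counting, and I am confident of that for this purpose. Go ahead with the script as it stands, and tell the computing service whether the cluster reproduces the workstation's output within your tolerances.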